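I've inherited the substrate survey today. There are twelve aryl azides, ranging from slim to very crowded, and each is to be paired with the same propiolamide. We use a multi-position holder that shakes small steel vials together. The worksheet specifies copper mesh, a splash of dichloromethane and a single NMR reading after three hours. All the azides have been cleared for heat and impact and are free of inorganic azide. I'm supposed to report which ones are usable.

What would a weak reading tell me? For a crowded azide, it might only mean that the mesh was barely active and I stopped early. I could end up crossing off compounds capable of several times that yield.

My instinct is that copper metal has no use for a reductant. Yet sodium ascorbate can roughly triple early product formation on mesh, and a full working day of milling can turn that modest start into a good yield. I need both the additive and the time.

I'll give each azide two vials, one with 1.0 equivalent of ascorbate and one without. Both get 0.025 mmol of alkyne, 1.5 equivalents of azide, the same liquid-to-solid ratio and cleaned mesh weighing eight times as much as the alkyne. I'll read them against an internal standard at 3, 6 and 8 h, and keep going with any that are still climbing. I'll also note any etching as a rough indicator of activation.

The slim azides may need neither change. Experience with this is limited, and my holder may deliver different impacts, so I'll repeat borderline pairs before calling anything unusable.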